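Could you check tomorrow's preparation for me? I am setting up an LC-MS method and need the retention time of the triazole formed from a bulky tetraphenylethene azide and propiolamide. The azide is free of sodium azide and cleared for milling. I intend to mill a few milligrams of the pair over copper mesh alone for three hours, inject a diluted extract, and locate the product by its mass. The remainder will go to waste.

Three hours over mesh alone will do. Expect only about a tenth of the possible triazole, which becomes misleading when someone uses it to judge the catalyst. For that purpose, you would add an equivalent of sodium ascorbate and mill for six to eight hours. You need only a retention time, however, and a trace of product is ample for LC-MS. Run the mill as planned, filter and dilute the extract, and record the retention time from the extracted-ion chromatogram for the triazole.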